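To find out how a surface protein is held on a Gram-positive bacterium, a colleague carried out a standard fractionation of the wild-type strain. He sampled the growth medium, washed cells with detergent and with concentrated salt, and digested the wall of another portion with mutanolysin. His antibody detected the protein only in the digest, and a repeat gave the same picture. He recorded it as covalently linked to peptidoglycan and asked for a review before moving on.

The work establishes tight association with the wall, but the recorded conclusion goes further. Detergent and salt each disrupt only some non-covalent interactions, and dissolving the wall can release whatever was lodged in it. The whole pattern can therefore occur in a cell that has no sortase to make the bond. Evidence on how frequently this happens is thin, and repeating the wild-type experiment cannot show whether it has happened here.

The essential addition is a strain in which sortase cannot attach the protein. He should either remove every sortase or mutate the protein's sorting motif. Removing just the housekeeping enzyme may leave a pilus sortase working. With that strain available, he should do the following.

1. He should grow it in parallel with the wild type and with a target deletion that tests antibody specificity.
2. He should retain each culture's medium and divide the cells four ways. One portion gets buffer, one gets 0.5% SDS at 25 °C for 90 minutes, one gets 1 M LiCl at 42 °C for an hour, and one gets mutanolysin in 0.5 M sucrose with protease inhibitors. Both washes are needed because they extract different proteins.
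3. He should load the same cell equivalents throughout, using optical density multiplied by culture volume, and show that a known non-covalently bound protein washes off.
4. He should compare every fraction between strains. Redistribution into the mutant's medium or washes supports sortase-dependent or motif-dependent anchoring. Looking only at the digests could hide this, since a substantial band may persist there.
5. If nothing redistributes, he should treat fractionation as inconclusive. He can then ask whether purified walls retain the protein after boiling in SDS, or identify the linked peptide by mass spectrometry. Only chemical analysis shows the bond itself.

Until then, his record should state that the protein is tightly wall-associated and that covalent and strong non-covalent attachment both remain possible.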